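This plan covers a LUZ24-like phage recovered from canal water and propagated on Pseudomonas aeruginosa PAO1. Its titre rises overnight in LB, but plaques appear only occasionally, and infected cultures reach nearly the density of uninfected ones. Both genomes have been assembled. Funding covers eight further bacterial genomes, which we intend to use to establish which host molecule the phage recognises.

Establish clearing of PAO1 before choosing any isolates, trying MOPS minimal medium with 20 mM acetate, calcium and iron. Related phages bind the polysaccharide Psl, and exponential LB cells carry roughly a tenth as much of it on their surface. Survivors in LB are therefore likely to be mostly sensitive cells. The link with killing is correlational and reports from other laboratories vary, so verify it with this isolate.

Record 24-hour curves in both media at 37°C, from 10⁵ CFU/mL, at multiplicities of infection of 0 and 1. Accept a medium only if it clears visibly and its infected-to-control area ratio is low. Retain it from preculture through final validation.

For selection, shake 90 sealed 200 µL wells, each containing 10⁴–10⁵ exponential cells and 10⁸ PFU, for 36–48 hours. Adjust the inoculum until 20–80 wells remain clear.

Allocate the genomes to the parent and seven independently derived, triple-streaked, confirmed resistant isolates. Report a receptor only if mutants fail to adsorb phage and complementation restores binding and plaquing.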